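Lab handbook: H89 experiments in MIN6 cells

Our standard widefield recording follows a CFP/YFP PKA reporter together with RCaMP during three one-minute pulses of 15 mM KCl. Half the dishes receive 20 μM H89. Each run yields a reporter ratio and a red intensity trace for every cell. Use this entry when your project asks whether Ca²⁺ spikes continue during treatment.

1. Prepare additional dishes expressing both YC-Nano50 and RCaMP, because YC-Nano50's higher affinity reveals spikes that leave RCaMP flat.
2. Omit the PKA reporter from these, since its fluorescence overlaps YC-Nano50's.
3. Pulse identically with and without H89, maintaining the drug through washes so that inhibition holds.
4. Verify that both indicators follow untreated pulses, which shows that they work.
5. Score reversible, pulse-locked YC-Nano50 yellow/cyan rises above buffer-only responses, to exclude exchange artifacts.
6. Report such rises under H89 as spikes persisting in parallel cells, without claiming equal amplitudes, because YC-Nano50 can saturate.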